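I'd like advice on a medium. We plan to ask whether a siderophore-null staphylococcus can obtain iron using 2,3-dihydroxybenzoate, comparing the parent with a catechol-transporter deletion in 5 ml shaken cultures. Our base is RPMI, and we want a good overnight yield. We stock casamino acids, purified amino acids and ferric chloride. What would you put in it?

Choose by asking what your ligand-free tubes will really contain. Wherever the surroundings already furnish a factor, the control is partly treated and the deliberate dose looks unimportant. Some rhinoceros stem cells form germ-cell precursors best with no second dose of the growth factor BMP4, possibly because an earlier stage provided enough.

For you, that prior supply could be casamino acids. They can contain catechol-like material that carries iron through the catechol transporter, so a parent may thrive with no siderophore added while the deletion fails. Your compound could then seem useless, and the deletion generally unfit.

I'd leave them out. Try RPMI alone, and if yield is poor even with iron, add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest level that grows well. That substitution is a precaution you'll have to validate. Washed cells of both strains should grow poorly without ligand and well with about 20 µM FeCl₃, and norepinephrine should rescue only the parent. Then measure each strain's gain in density with your compound.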